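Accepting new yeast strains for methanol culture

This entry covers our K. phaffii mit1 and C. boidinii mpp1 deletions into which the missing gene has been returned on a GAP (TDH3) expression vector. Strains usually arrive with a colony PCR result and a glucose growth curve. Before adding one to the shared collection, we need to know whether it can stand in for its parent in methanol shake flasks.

Do not accept a single integrant on that evidence. The native activator is strongly induced by methanol, just when GAP-driven supply can drop. With one copy, expect reduced target expression, slow growth in K. phaffii and no growth in C. boidinii.

1. Prepare strains with one, two and, if needed, three verified copies, together with the deletion complemented under the native promoter. This step matters most, because the induced native level is the benchmark.
2. Quantify activator, alcohol oxidase, dihydroxyacetone synthase (DAS) and FLD1 transcripts before the methanol shift and every hour for four hours. A constitutive strain can lead initially and then trail. Normalize to ACT1 and calibrate everything to the glucose-grown control so that strains share one scale.
3. Compare transcripts after two to three hours at 0, 0.01, 0.1 and 1% methanol. Native alcohol oxidase and DAS expression peaks around 0.1%, and added copies can rescue growth without recovering this pattern.
4. Run growth curves for several days, choosing later sampling times from a pilot. Short runs confuse slow growth with none.
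5. Assay formaldehyde alongside growth, since alcohol oxidase makes it and DAS consumes it. Mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards, diluting into range. A transient peak is normal, persistence suggests imbalance, and absence in a nongrowing culture suggests little methanol oxidation.
6. Check for excess. Even one additional native-promoter copy can lower target expression and raise formaldehyde in C. boidinii, although K. phaffii appears more tolerant.
7. Accept the lowest dosage that reproduces control growth and clearance. Use the native promoter if none qualifies or if concentration responsiveness is required.

The evidence is limited to a few strains in batch culture, so establish the dosage for each background. Formaldehyde toxicity remains an unproven explanation for slow growth. These expectations may not extend to strains retaining the native gene or to methanol-free production.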